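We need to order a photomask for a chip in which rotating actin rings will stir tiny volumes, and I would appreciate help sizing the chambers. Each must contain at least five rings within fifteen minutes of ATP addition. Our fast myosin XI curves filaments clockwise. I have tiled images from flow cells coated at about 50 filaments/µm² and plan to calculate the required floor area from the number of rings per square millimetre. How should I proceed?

Remeasure ring yield at about 15 filaments/µm² before sizing anything. At 50, expect fewer rings and roughly double the wait or more, probably because crowded filaments stay in perfusion-aligned streams. Your current images could therefore lead to needlessly large chambers.

Dilute the actin, bind it ATP-free, wash, and confirm density as labelled filaments per area divided by labelled fraction. Count stable rings 10–15 minutes after adding ATP, then divide five by that yield per area and add a margin. Evidence for the exact optimum is thin, so test nearby loadings too.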